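Antibody depletion is meant to tell us whether T cells help a mouse survive infection. Yet removing either the CD4 or the CD8 subset can lower survival while removing both barely changes it. Nobody knows why, though the remaining subset may do damage unrestrained.

Now consider trimming an RNA to its folded core. A medium fragment can misfold where a shorter one folds properly, probably because severed strands find wrong partners. In both cases, taking away more works better than taking away less.

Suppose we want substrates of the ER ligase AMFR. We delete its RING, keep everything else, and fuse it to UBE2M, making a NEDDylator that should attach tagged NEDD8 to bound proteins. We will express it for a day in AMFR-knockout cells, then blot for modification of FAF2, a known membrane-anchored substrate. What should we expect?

We too are assuming that the smallest removal is safest, although whatever stays behind can hinder the working parts. The retained membrane region corresponds to the remaining T cells or the dangling strands, and labeling corresponds to survival or folding.

Analogy only raises the suspicion, but for AMFR the outcome is known. Expect an expressed fusion, little labeling and no detectable FAF2 modification, which might persuade you to abandon a workable method. Short cytosolic fusions do label FAF2, possibly because UBE2M has better access.

So build two more constructs: the ubiquitin-binding CUE domain alone, and CUE extended through the E2-binding G2BR region. Blot all three for expression, total NEDD8 conjugates and FAF2 modification, with unfused AMFR as the baseline. Advance only those that pass both activity tests.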